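Does putting a sample away stop it changing? Sediment microbes can go on converting labelled food to carbon dioxide in vials dosed with mercury, inflating the reading. Nobody knows why the poison sometimes fails.

Likewise, peptide–RNA delivery particles can grow less harmful to cells over weeks of refrigeration, possibly because loose peptide becomes bound. The shared pattern is that the mixture tested differs from the mixture stored.

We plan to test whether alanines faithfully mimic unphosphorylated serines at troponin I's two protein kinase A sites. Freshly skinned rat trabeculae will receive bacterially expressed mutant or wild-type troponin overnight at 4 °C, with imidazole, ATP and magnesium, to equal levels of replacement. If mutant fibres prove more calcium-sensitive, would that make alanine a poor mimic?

| Case | Trusted restraint | What changes |
|---|---|---|
| Sediment | Poison | Food becomes gas |
| Particles | Cold | Toxicity falls |
| Trabeculae | Cold | Serines probably gain phosphate |

Only the wild type can accept phosphate at those sites, which would lower its calcium sensitivity. A faithful mimic could therefore be wrongly rejected.

Overnight exchange can leave wild-type troponin I near 0.9 mol Pi/mol, probably owing to retained kinases. Before judging the mutant, treat both groups after exchange:

- Clear ATP with three rigor washes.
- Wash three times in EGTA-free buffer with 1 mM MnCl₂.
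- Add 3,000 units/mL lambda phosphatase for one hour at room temperature, targeting under 0.1 mol Pi/mol on Phos-tag blots.
- Wash in relaxing solution and measure immediately.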